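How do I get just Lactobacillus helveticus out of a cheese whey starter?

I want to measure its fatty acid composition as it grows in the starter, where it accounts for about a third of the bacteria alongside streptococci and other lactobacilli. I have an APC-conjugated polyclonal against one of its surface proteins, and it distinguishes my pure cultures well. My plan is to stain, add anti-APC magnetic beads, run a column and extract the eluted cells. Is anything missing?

Yes, add trypsin just before the column. Your antibody may recognise only L. helveticus, but whatever is attached to those cells will contribute fatty acids too. Extra rinses are unlikely to dislodge it.

Stain and bind the beads as planned. Wash at 13,000 × g for 5 minutes and remove the liquid carefully, especially if it contains serum, which blocks trypsin. Resuspend in roughly 500 µL of 0.25% trypsin-EDTA and warm to 37 °C for 15 minutes. Then load the column, wash three times and elute outside the magnet. Surprisingly, this can shed the neighbours while leaving the target bright and bead-bound.

The evidence comes from a single L. acidophilus strain, and your antigen could be more fragile. Try digested and undigested halves of one labelled sample, checking eluates and flow-throughs by cytometry and surface staining by microscopy. Unstained events should become scarcer in the eluate. If bright cells start escaping, cut the digestion time. Before extracting lipids, plate and sequence an aliquot, since a cytometer can mistake a mixed clump for one pure cell.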